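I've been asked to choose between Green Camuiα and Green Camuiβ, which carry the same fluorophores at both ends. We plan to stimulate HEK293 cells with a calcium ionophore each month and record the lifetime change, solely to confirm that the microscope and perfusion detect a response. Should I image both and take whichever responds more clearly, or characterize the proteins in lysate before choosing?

One tagging design on two isoforms makes me pause. Bulky labels can spoil contacts in one protein that they spare in its relative. This design appears to leave β partly unassembled, and since CaMKII sustains its activity by phosphorylation between neighbours, its response could be briefer or build less. Before attributing a difference to the isoforms, I would have to verify each sensor's oligomeric state.

But that error needs a claim about the native kinase, and I'm making none. I want a dependable signal from the construct itself, in the very cells I'll be testing. If poor assembly weakens that signal, the imaging will already count it against the sensor, and knowing why wouldn't change my choice.

I'll image both with the same ionophore dose and acquisition settings across a few transfections, and keep whichever gives the clearer, more repeatable change.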